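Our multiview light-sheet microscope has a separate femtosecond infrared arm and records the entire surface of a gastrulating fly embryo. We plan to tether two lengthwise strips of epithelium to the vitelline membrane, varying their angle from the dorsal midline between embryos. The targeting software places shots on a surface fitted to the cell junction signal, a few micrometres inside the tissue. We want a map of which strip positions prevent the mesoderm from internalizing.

Each point on the map arises from two things: whether a strip restrains tissue that the mesoderm needs, and whether it is still attached when the pull comes. Internalization can therefore mean either a permissive position or a lost tether. To read position alone, you must make attachment last.

The beam presumably fuses tissue to the vitelline membrane at its focus. Shots at their interface hold through invagination, whereas shots 2–5 μm beneath the tissue surface resist and then detach. Your fitted surface would thus tend to make blocking positions look permissive. The procedure follows from this.

1. Move the targets outward to the interface between epithelium and vitelline membrane. Check that the infrared focus coincides with the position shown in the image, since a small offset recreates the error.
2. Begin with 1,030 nm pulses at 50 MHz, about 200 mW at the back aperture, and 40 ms exposures. These values assume a filled 1.1 NA water objective, so recalibrate if your arm differs.
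3. Lay each strip along the anterior–posterior axis, following the interface in depth. Allow about 12–20 seconds for 150 μm.
4. Record all of invagination. Lateral cells begin their main shift only about six minutes after ventral apices have shrunk by 20%, so earlier stillness proves nothing.
5. Make a kymograph across each strip. Resumed ventral motion marks release, and one released side can allow delayed internalization.
6. Treat a strip as fixed only up to its release. Enter an embryo's final outcome on the map only if both strips held, and revisit depth first if they did not.

Expect intact mid-lateral or ventrolateral pairs to block internalization while sparing constriction, and pairs within roughly 45° of the dorsal midline generally to allow it. The depth guidance rests on practical experience without measured failure rates, and tissue can also tear away, so apply step 5 to every embryo.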